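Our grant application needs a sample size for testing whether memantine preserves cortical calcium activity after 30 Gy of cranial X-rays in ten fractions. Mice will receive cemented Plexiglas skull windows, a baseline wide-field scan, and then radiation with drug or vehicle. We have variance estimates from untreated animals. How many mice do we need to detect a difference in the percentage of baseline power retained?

X-rays can degrade a cemented Plexiglas window, so these recordings reflect both brain and implant. Since power is amplitude squared, measured retention equals neural retention times the squared fraction of optical gain remaining. Shams lack this damage, so even complete protection could look partial.

Irradiate first, implant afterwards, and replace baselines with an age-matched unirradiated cohort implanted concurrently. Each group then needs approximately n = 16σ²/δ² for 80% statistical power at two-sided 5% significance, where σ is the between-mouse standard deviation and δ the target difference. The damage is poorly documented, so monitor vessel sharpness.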